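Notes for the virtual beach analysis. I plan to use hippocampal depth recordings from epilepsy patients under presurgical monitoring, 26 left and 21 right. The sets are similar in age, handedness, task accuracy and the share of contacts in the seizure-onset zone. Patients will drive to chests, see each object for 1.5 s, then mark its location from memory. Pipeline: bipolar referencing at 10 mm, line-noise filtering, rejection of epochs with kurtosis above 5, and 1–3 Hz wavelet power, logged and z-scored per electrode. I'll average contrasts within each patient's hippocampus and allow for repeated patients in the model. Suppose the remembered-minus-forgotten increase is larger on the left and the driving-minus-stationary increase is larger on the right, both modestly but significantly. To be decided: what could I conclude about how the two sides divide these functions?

If this left-right difference turned out to be wrong, where would I look first? I would suspect the diseased tissue, since kurtosis rejection catches sharp spikes but can pass pathological slowing, which falls squarely in the 1–3 Hz band. However, each contrast is taken within an electrode, so steady slowing largely cancels. It could still dilute an effect by inflating the variance used for z-scoring, but a sicker side should then look weaker in both contrasts. To produce this crossover, pathology would have to alter memory and movement responses differently, and do so unevenly between sides. With similar seizure-onset shares and task accuracy, I think that is unlikely. Repeating the analysis without onset-zone contacts would be a useful confirmation, and I would expect the same pattern with wider intervals.

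Next I would ask whether I had misnamed the signal. Wavelet power can rise because a rhythm strengthens or because the background spectrum tilts, and this pipeline cannot separate the two. That would matter for a claim about theta oscillations, but either is a real task-related change, so the comparison between sides survives. Likewise, driving brings visual flow and motor activity along with navigation. Both sets do the same task, so this limits what I call the function without explaining away the asymmetry.

I would conclude that the two hippocampi show a relative specialisation in these patients: low-frequency power is more strongly associated with successful object-location encoding on the left, and with virtual movement on the right. Provided the significant results are the direct left-right comparisons, as described, their opposite directions argue against one side simply giving better recordings. I would report a modest bias in a shared system, since these data do not show that either side performs its function alone or is necessary for it.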